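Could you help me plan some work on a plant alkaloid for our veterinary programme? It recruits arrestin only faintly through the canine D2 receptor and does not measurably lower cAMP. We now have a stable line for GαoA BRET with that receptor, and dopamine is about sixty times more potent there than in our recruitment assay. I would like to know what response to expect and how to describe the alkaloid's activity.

Plan for a curve essentially as tall as dopamine's. Your sixtyfold shift suggests enough receptor reserve for faint activation to fill the sensor's range, making a halfway plateau unlikely.

First, titrate to 10 µM with the maximum unconstrained. Include aripiprazole to see whether a known weak agonist saturates your canine system, as findings elsewhere are inconsistent. Next, measure efficacy with the less amplified Gαi1 sensor. Finally, obtain operational-model transduction coefficients, log(τ/KA), and subtract dopamine's for each pathway. Describe the alkaloid as biased only if these normalised values differ significantly.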